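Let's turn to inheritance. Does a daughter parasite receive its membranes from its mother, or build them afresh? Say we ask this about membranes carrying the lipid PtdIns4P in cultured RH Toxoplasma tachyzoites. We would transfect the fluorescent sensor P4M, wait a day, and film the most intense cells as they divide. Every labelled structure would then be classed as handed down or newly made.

You could end up tracing the ancestry of something your sensor built. In these parasites, abundant P4M often produces an apical spot, a clump of small vesicles containing cargo of the secretory dense granules.

So before filming, stain a parallel dish for the cargo protein GRA3. Count clumps in that channel in about fifty parasite vacuoles apiece from the bright, dim and untransfected groups. Untransfected ones give a percent or two. If clumps increase with brightness, drop that spot from your inheritance question and film dim cells whose GRA3 looks normal.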